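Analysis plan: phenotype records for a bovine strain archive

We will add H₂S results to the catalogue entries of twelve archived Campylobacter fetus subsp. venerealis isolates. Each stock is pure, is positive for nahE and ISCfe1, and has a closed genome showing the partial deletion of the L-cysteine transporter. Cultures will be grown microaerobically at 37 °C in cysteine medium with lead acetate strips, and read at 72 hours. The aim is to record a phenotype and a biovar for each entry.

The 72-hour reading will serve as the endpoint. An early negative is unreliable when an isolate might be intermedius, because about a fifth of that biovar have yet to blacken the strip. Untyped isolates therefore need a day-five reading and transporter PCR for remaining negatives. These twelve are already known to carry the deletion characteristic of biovar venerealis, so there is no slow production to wait for, and the PCR would repeat what the genomes show.

Each run will use a sealed container and include uninoculated medium and a known intermedius strain that reacts promptly. We will accept the run if the cultures grow, the blank stays white and the positive control blackens.

A white strip will be entered as H₂S negative, biovar venerealis, without further incubation. The entry will state the medium, the strip method, the reading time and the supporting genome. A black strip would contradict the sequence and will prompt a check of purity and stock identity. Results will be tabulated by isolate, with no adjustment for missed producers.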